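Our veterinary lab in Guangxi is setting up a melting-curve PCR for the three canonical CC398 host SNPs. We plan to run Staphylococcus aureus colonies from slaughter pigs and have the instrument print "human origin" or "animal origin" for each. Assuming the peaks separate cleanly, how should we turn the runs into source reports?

Change the printed labels to "classic livestock clade" and "outside the classic livestock clade". Even perfect peaks identify only that branch, and China has a separate, mostly animal clade that gives the human pattern on any instrument. Send isolates with that pattern for sequencing, and place them in a recombination-masked tree with classic references and regional animal and human genomes. Meanwhile, PCR for scn, chp, sak and tet(L) supplies supporting evidence, since an incomplete immune evasion cluster together with tet(L) suggests livestock association. Issue their source reports once the tree is done.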